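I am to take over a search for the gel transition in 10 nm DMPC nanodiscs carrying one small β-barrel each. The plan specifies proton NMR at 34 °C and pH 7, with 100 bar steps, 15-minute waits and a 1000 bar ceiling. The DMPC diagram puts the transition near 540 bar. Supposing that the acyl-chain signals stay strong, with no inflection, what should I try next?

Most people would suspect incomplete equilibration, but 15 minutes per step is already an adequate allowance. I am more interested in the fact that the target was established on a simpler material than mine. A rule retains the properties of whatever it was fitted to, so a search centred on its prediction can miss altogether. Colloid chemists meet this when they scale polymer doses from long chains to short ones. Their coated beads never clump within the trial range, possibly because short coils slip into the coating.

My range was chosen for lipid with only other lipid as neighbours. In these discs there are just four or so shells around the protein, and simulations suggest that the inner two resist ordering even when the rest gel. I could wrongly decide that loaded discs cannot gel, when I had merely stopped short.

For this system the known delay is 600–650 bar, as though the melting point had dropped 10 °C. That gives 60 × (34 − 25) + 600–650, or nearly 1200 bar, beyond my cell. I should cool to 25 °C, where loaded discs still begin fluid, and repeat the series, expecting an inflection around 600 bar. Empty discs will give me my own offset. Then I'll warm the loaded sample to 28 °C, which should move a real transition up to about 800 bar.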